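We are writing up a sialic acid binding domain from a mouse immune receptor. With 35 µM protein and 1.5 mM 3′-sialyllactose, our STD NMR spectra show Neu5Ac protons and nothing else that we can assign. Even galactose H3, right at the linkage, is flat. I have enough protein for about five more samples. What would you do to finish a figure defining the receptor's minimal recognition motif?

The usual approach is to shade the responding residue and call it the motif, but that can leave out an entire required sugar. A flat galactose H3 tells you only that this proton receives little saturation. The same ring could touch the receptor through O4 and C6, where the neighbouring protons are hard to resolve, and its hydroxyl hydrogen bonds would not show directly in D2O. Something like a third of the contact surface could go unnoticed. For a weak ligand, removing that much can put binding below detection.

Spend your first three samples on 3′-sialyllactose, 6′-sialyllactose and 2-O-methyl-α-Neu5Ac. The glycoside asks whether galactose can be removed, and the isomer asks whether it can be repositioned. Keep your present concentrations, and use 2 s saturation at 285 K throughout. You could add the parent to the isomer tube as a positive control, following each by its Neu5Ac equatorial H3 peak. Record the isomer alone first, though, because the parent may outcompete it.

Quantify each resolved peak as (Ioff − Ion)/Ioff, the fraction of intensity lost on saturating the protein. Label overlapping positions as undetermined in the figure.

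If all three compounds bind, draw Neu5Ac as sufficient without implying equal affinities. If only 3′-sialyllactose binds, include the α2,3-linked galactose as probably required. If the 6′ compound is the sole failure, suspect a clash. If the glycoside is the sole failure, suspect further contacts compatible with both linkages.

Use the remaining protein for competition or an affinity measurement, choosing a different assay if a silent compound might be dissociating slowly. Word any negative as "no detectable binding at 1.5 mM". Hidden requirements are only sparsely documented, so I would not predict your outcome before you run these samples.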